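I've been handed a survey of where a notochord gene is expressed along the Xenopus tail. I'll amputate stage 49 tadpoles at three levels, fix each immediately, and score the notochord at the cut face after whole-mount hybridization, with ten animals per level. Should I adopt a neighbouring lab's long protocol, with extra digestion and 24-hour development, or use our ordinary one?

I'm sending reagents into a structure that admits them poorly, and an unreached target looks like a missing one. For that to mislead me, the region I score would have to be closed off. It is in tails left to heal for a day or two, where epithelium covers the notochord and routine staining can miss real expression.

Mine get no time to heal. Every notochord will be fixed open, and I'm scoring right at the opening, where ordinary conditions stain readily. I'll use our ordinary protocol, process the three levels together with the usual sense controls, and stop development when the signal is clear.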